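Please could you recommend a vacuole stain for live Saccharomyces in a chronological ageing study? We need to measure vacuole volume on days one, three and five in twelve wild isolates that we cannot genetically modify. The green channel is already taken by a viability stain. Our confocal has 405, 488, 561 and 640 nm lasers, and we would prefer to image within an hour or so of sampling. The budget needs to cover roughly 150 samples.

I'd use CMAC (CellTracker Blue). It stains the vacuole lumen, leaves green free and doesn't need endocytosis, which slows in aged cells. It excites best near 350 nm, so your 405 line will be inefficient, though often adequate.

Make a 10 mM stock in DMSO and freeze aliquots. Stain 200 µl of cells at about OD600 1 with 100 µM for 20 to 30 minutes at 30°C, wash once, and collect at roughly 420 to 480 nm, sequentially with green. Dilute, wash and mount in each culture's cleared spent medium, since fresh medium or water changes vacuole size. A 5 mg vial covers your study several times over.

Take z-stacks at about 0.3 µm steps on concanavalin A coated glass, exclude dead cells, and record cell volume too. Set thresholds relative to each vacuole's brightness, because loading will vary.

First pilot all twelve isolates on days one and five, checking that the blue matches the vacuole in transmitted light. If loading is poor, try 10 mM HEPES at pH 7.4, omitting the usual glucose. If it stays dim, estimate volume from transmitted-light diameters, which works reasonably for round stationary-phase vacuoles. FM4-64 gives sharper outlines in growing cells, but is unlikely to label day-five vacuoles reliably within your hour.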